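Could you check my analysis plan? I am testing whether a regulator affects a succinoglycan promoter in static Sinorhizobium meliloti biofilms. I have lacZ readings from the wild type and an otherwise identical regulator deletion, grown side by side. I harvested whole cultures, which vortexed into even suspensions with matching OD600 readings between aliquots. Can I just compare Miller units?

A quick comparison can misstate regulation in normal biofilms when both strains have had a matrix gene deleted to stop clumping, since that deletion may change the regulator's effect. Your strains retain their matrix genes and disperse evenly, so your pair is sufficient.

Go ahead and calculate Miller units as 1000 × (A420 − 1.75 × A550) / (minutes × milliliters assayed × OD600). Compare log activities across independent cultures with a t test, and report the fold change and absolute difference with confidence intervals.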